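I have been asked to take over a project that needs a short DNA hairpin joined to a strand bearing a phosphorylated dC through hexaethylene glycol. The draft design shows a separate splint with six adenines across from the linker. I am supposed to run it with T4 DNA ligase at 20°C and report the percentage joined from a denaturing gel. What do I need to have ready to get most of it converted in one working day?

I need a different splint before anything else. The six adenines look harmless in the drawing, yet they can nearly shut this reaction down. Swapping them for six thymidines would give around 10 to 40 times more product. Probably the adenines form a stack that holds the ends too far apart, and the thymidines bulge out instead.

Nothing in this design requires six bases, though, and that length would call for 20 hours. With two thymidines I can expect about 90% in six hours, which fits my day.

For the mix, I want the phosphorylated strand at 3.3 µM, the hairpin acceptor and splint at 1.25 equivalents each, and enzyme at 4 µM. I will cap ATP at 33 µM, because our routine 1 mM would strand some substrate as adenylate. That intermediate runs about a nucleotide above the starting band, and I will count it as unjoined.

I will order two splints today, both with two-thymidine spacers, one matched to the dC and one mismatched as my control.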